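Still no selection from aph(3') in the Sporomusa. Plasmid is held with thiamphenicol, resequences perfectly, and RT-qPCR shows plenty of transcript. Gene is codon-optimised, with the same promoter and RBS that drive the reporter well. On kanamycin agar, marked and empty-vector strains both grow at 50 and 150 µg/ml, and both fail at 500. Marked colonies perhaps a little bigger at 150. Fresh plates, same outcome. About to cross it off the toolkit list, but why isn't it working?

It may well be working, with the selective window sitting between 150 and 500 µg/ml. Anaerobes often take up aminoglycosides poorly, so high background resistance is unsurprising, and the bigger marked colonies at 150 hint at protection. A usable window can be less than twofold wide, so threefold steps can miss it.

Try 0, 150, 200, 250, 300, 350, 400 and 500 µg/ml in one batch of agar without thiamphenicol. Spot tenfold dilutions of both strains from matched exponential cultures, since heavy inocula blur the cutoff. Look for a dose where the marked strain plates near its drug-free efficiency and the control drops at least 10,000-fold. Keep pH, salts and gas phase fixed, because acidification by CO2 and high magnesium or calcium both weaken kanamycin.

If the window is absent or too narrow, the drug or medium may be the limitation. Run twofold series of neomycin and G418 from about 12.5 to 800 µg/ml, as the common aph(3') enzymes inactivate both. If both strains stop at the same step, subdivide the interval below it. Titrate all three drugs in broth too, since a marker that fails on agar may still hold a plasmid in liquid.

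If the strains still match, suspect too little active enzyme. Transcript doesn't prove translation, and an RBS can behave differently beside a new coding sequence. Check by western blot, then recode the start of the gene or try native aph(3')-IIIa.

Before keeping the marker, confirm it selects at real transformation cell densities alongside a no-DNA control. Record a verdict for each drug and medium. If none of the three drugs gives clean separation on agar or in broth, cross it off and try ermB or tetM.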